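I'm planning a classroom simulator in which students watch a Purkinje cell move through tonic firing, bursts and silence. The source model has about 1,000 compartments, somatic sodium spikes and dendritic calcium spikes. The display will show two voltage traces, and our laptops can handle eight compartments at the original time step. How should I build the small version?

Numerical error is the usual fear with interactive simulators, but you can afford the original time step, so you needn't coarsen it.

Think instead about having two excitable sites whose separation is about to change. Standard branch merging makes a tree shorter, and sites that once acted partly independently may then lose a firing pattern, probably through tighter electrical coupling. Which pattern goes depends on the cell: pyramidal models can stop bursting, whereas Purkinje models stop firing tonically. Your students would see bursts alternating with silence and take that for the whole cycle.

Spend one of your compartments on distance, because loading the dendrite with more membrane won't help. Leave the soma alone, merge the tree into three successive cylinders, and connect them to it with a thin cylinder carrying the dendritic channels. Try a length of 400 µm and a diameter of 3 µm. Scale dendritic capacitance, calcium shell depth and all channel, pump and exchanger densities by original over reduced dendritic area. Then adjust the length at your own axial resistivity, rescaling each time, until the full cycle appears, with no calcium spikes during tonic firing and one per burst.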